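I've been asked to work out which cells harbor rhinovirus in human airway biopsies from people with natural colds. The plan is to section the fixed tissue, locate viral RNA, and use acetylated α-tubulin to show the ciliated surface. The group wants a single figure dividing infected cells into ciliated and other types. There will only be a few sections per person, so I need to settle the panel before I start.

I need FOXJ1 on that panel. In primary human airway cultures, rhinovirus C mostly occupies FOXJ1-positive cells, only some of them tufted, so going by cilia alone misfiles part of the lineage. That's an impression from images, not a count, and it varies between labs. In biopsies I can't assume that tufts either survive or vanish. I'll check both markers in each infected cell, with uninfected tissue alongside, and change lineage marker if many tufted cells are FOXJ1-negative. Otherwise, my figure will divide cells by FOXJ1 and show cilia separately.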